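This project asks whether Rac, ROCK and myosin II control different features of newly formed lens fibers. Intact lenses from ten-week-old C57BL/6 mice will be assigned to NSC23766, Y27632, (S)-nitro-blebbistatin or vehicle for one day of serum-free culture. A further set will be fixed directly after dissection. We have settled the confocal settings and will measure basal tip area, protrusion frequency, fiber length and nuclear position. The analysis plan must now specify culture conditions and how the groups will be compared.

Use 1 ng/mL FGF2 in every cultured group, and validate the vehicle lenses before interpreting any drug. Explants need roughly a hundred times more to differentiate, but our aim is to preserve existing organization. FGF itself inhibits Rac-dependent protrusions, and 5–25 ng/mL already yields sparser protrusions and more crowded tips. That could make Rac inhibition appear ineffective. Leaving FGF2 out instead deforms the hexagonal array.

1. Prepare M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. To each 10 mL, add 10 µL of FGF2 stock made at 1 µg/mL in PBS with 0.1% BSA.
2. Establish each drug's toxic level in this medium and stay beneath it, since customary doses may be excessive. Begin with 40 µM nitro-blebbistatin, 50 µM Y27632 and 100 µM NSC23766. Expect abnormal fibers at 50, 100 and 200 µM, respectively. Any substitute, including another blebbistatin, needs its own titration.
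3. Add drug or matching solvent, keeping DMSO at or below 0.2%. Incubate for 24 hours at 37°C under 5% CO₂.
4. Fix for between three hours and overnight in 10% neutral buffered formalin. Label with phalloidin and Hoechst in PBS containing 1% Triton X-100 overnight at room temperature.
5. Register vehicle and uncultured images at the fulcrum. Require protrusion-free hexagons on the youngest fibers and posteriorly directed lamellipodia on slightly older ones. Read spikes and stress fibers among the hexagons as probable FGF2 shortage, and compressed tips with lost lamellipodia as probable excess.
6. If controls fail, test 0, 0.5, 1 and 5 ng/mL and adopt whichever best reproduces uncultured tissue.
7. Compare treatments with vehicle within matching zones. Confirm actomyosin inhibition by shortened fibers and apically shifted nuclei in optical sections.

The dosing evidence is limited and largely qualitative, so repeat the control check for each FGF2 batch. Some normal lamellipodia may be lost even at 1 ng/mL, and effects beyond 25 ng/mL are inferred. Longer cultures or other species would need separate validation.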